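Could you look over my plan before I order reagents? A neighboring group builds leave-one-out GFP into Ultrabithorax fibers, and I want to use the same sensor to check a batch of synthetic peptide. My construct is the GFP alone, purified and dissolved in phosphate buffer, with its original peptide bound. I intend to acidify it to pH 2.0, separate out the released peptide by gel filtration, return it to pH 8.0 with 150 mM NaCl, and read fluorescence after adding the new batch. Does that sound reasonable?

Yes, keep your planned buffers. Your neighbors have a complication because their sensor is held within a positively charged material. Once its peptide leaves, the negative rim of the pocket seems to adhere to that material and prevent rebinding, which is why such fibers need 1.0–1.25 M NaCl for stripping and refolding. Your GFP is free in solution with no Ultrabithorax attached, so there is no scaffold attraction to screen.

1. Save some untreated protein as a brightness reference.
2. Acidify the rest and run the gel filtration while it is still acidic, so that the old peptide is gone before refolding begins.
3. Return the protein to your pH 8.0 buffer with 150 mM NaCl, spin out any precipitate, and measure its concentration.
4. Give matched portions the new peptide, a trusted peptide batch or buffer alone, and follow fluorescence until it levels off.

Subtract the buffer reading and compare the two batches at equal protein and peptide concentrations. A bright blank would be a reason to check how completely the column removed the old peptide.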